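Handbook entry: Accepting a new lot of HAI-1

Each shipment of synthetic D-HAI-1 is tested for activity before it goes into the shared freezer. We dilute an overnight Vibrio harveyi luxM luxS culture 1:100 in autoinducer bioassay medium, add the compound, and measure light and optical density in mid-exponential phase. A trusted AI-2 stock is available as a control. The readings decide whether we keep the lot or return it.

Judge the lot by whether it boosts low-dose AI-2.

1. Run 0.2 µM AI-2 with and without 0.1 µM HAI-1. Active material should roughly double blank-corrected light per optical density.
2. Do not reject HAI-1 for being dark alone. Expect about a thousandth of equimolar AI-2's light, because empty receptors keep luminescence repressed.
3. Set acceptance limits for the signals present at reading. Overnight cultures accumulate their own CAI-1, which may explain bright late responses.
4. Verify these limits with a proven lot, read early and late, because results differ between laboratories.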